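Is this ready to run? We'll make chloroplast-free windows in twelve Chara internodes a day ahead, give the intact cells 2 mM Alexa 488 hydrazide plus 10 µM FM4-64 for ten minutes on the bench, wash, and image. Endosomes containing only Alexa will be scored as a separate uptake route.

Best answer: Your scoring treats presence in the bath as presence at the target. Wherever access is restricted, a missing response may just mean that the reagent hasn't arrived. Protein purifiers meet this when an enzyme applied to intact bacteria probably leaves hard-to-reach wall undigested, letting attached contaminants through.

Your dyes must cross the algal wall, which probably retains them unequally. Vesicles budding before both are plentiful would look single-labelled, inflating your separate route. On limited evidence, expect roughly two-fifths of Alexa-positive endosomes to lack FM4-64.

So change the loading first. After ten minutes of chilling, apply both dyes together for 45 minutes on ice, which stops uptake while diffusion continues. Wash ice-cold, check that there are no cytoplasmic puncta yet, and chase for about 40 minutes at room temperature before scoring.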